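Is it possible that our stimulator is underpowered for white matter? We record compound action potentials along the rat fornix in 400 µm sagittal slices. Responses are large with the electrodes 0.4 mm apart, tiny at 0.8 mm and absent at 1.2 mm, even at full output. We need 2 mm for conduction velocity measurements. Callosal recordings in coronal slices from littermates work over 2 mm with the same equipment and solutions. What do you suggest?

Your stimulator is probably fine, given the callosal results. More likely, the fornix curves out of the sagittal slice, leaving few intact axons beyond 0.8 mm. More current cannot fix that.

Reblock parallel to the segment you need, using an agar wedge and trying angles about 5 to 10° apart. Choose a straight stretch, such as the postcommissural column, and cut at 450 to 500 µm. Keep slices with fascicles visibly continuous over 2 mm. Pick the angle giving the largest maximal response at a fixed long spacing, since a tract can look continuous while its axons leave the slice.

To check the diagnosis, move the electrode pair along the tract at 0.4 mm spacing. Good responses everywhere, despite failure across longer gaps, indicate healthy but severed fibers.

If 2 mm remains unattainable, fit latency against several shorter distances, using brief pulses and subtracting the artifact recorded in TTX.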